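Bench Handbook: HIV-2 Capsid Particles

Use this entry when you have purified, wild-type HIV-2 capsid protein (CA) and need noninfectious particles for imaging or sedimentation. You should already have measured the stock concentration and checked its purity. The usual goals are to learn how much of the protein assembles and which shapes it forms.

Most people reach for the HIV-1 mixture of NaCl and inositol hexakisphosphate (IP6) at pH 6, but HIV-2 CA stays unassembled in it, even with 3 M salt.

1. Mix 40 µL of 2.5 M potassium glutamate, 5 µL of 1 M potassium HEPES, 2 µL of 50 mM IP6 and 1 µL of water. Glutamate is the decisive ingredient, driving assembly within minutes at a final 1 M.
2. Make sure the mixture is at pH 7.0. This gives cones and tubes, while acidic buffer produces mainly spheres.
3. Add 52 µL of 10 mg/mL CA last, since it may assemble on contact.
4. Leave it for an hour at 37 °C, or several if sluggish, so that particles accumulate.
5. Examine an aliquot by negative stain, because aggregates can mimic assembly in a pellet.
6. Spin the rest for ten minutes at 16,000 × g. Compare total, supernatant and pellet on a gel to estimate yield.
7. Include an NaCl tube on your first attempt, because labs do not all see the same salt dependence.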